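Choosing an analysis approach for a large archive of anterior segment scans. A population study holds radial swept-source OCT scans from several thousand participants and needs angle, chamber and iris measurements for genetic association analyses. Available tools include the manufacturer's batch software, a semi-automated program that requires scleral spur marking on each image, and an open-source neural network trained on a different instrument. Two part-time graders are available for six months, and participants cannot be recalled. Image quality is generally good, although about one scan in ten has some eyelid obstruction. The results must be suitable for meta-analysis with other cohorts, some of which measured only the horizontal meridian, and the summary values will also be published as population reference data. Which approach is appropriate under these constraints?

Use the manufacturer's batch software for the whole archive, with the graders checking and correcting its output. It is calibrated for the instrument's geometry and refraction correction, which matters for reference values. Make the horizontal meridian the primary analysis, since it matches the other cohorts and largely escapes the eyelids.

- Agree on definitions with the other cohorts first, including angle opening distance and trabecular-iris space area at 500 and 750 µm, chamber depth and width, iris thickness, and which eye to use.
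- Pilot about 200 participants, including plenty of narrow angles. Have both graders independently mark them in the semi-automated program, then assess bias and limits of agreement between graders and against the batch results.
- Review every horizontal image, masked to genotype, concentrating on spur placement, the angle recess and the iris outline. At two minutes each, 5,000 images take about 170 hours, against roughly 900 available from two half-time graders. Regrade 5% to detect drift.
- Check iris volume before publishing it as reference data. Automatic outlines can clip the root and pupil margin even on clear scans, understating it by up to about a tenth, while chamber volume is usually adequate. The bias may differ with your software, so correct every slice in about 50 eyes spanning narrow and wide angles, apply the mean paired difference, and label the adjusted values as estimates. A constant offset matters little for genetic associations.
- Use the remaining time for flagged scans in other meridians, and report circumferential averages and volumes as secondary outcomes. Exclude obstructed sectors rather than participants, and set a minimum coverage, because losing the usually narrower superior angle biases averages upwards.
- Exclude eyes with previous lens surgery or iridotomy. Adjust genetic models for age, sex and ancestry, and for pupil diameter if the other cohorts do.

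If the pilot shows poor spur detection, or the software version lacks it, use the semi-automated program on horizontal images only. That is feasible with this staffing, and it is also the better first choice if the partner cohorts all used it. Marking every meridian would probably exceed the time available.

The neural network is worthwhile only for measurements the other tools cannot supply, as it would need fine-tuning and separate validation on this instrument.

Publish reference centiles by age and sex in original units, stating the device, software version, lighting, corrections and exclusions. For meta-analysis, standardising traits within each cohort reduces the effect of instrument differences.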